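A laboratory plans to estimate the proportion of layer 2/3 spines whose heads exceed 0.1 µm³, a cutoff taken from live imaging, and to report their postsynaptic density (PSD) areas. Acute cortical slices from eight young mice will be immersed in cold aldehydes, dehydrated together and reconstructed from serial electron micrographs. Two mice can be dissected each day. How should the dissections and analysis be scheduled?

A threshold defined in living material is being applied to treated material. Fixatives and solvents can alter dimensions, and identical handling merely gives every sample the same bias. Sturgeon sperm stained with Diff-Quik show the pattern: their heads swell, by an unexplained route, however uniformly the slides are handled.

Here the water is being drawn out, so the likely error runs the other way. Heads that exceeded the cutoff in life would fall below it. Large spines would seem too rare, and those remaining would appear to carry unusually large PSDs.

Heads in such slices can be markedly smaller than after high-pressure freezing, although PSDs are unaffected. Because laboratories do not all agree, the schedule must include a local check. Book the freezer for the dissection days, freeze some of each animal's tissue within minutes, and allow time for freeze-substitution. Before classifying any spine, measure about 300 profiles per preparation, fit separate head and PSD factors, and compare them between mice. Working values are ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Apply the cutoff last, reporting the proportion with and without correction.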